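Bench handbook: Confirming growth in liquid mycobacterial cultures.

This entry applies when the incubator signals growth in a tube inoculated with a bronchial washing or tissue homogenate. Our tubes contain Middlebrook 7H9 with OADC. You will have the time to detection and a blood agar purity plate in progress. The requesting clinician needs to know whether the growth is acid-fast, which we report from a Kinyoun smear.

Fix these smears with heat followed by UV-C. Albumin and heat alone hold broth smears so poorly that a positive culture can yield an empty slide.

1. Check that the enrichment was added. Its roughly 0.5% albumin becomes the adhesive, and retention requires both protein and light. For washed cells, try adding that concentration.
2. In the cabinet, spread one drop of 30–50 µL across a circle 1 cm wide and let it dry fully. This gives a thin film without centrifugation.
3. Hold the slide at 65°C for 2 hours. The light supplements this fixation.
4. Give it 10 minutes in a UV-C crosslinker at about 3.5 mW/cm², or at least 4 hours under the germicidal lamp of a closed cabinet. Leave it face up and uncovered so that light reaches the film. This is the decisive step, and it probably works by linking albumin into a mesh around the cells.
5. Process uninoculated medium too. The film retains extra debris and contaminants and stains a deeper red, and false-positive rates have not been established.
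6. Stain and read with normal precautions, since fixed cells may be alive. A clear circle suggests that the smear has washed away, while haze shows only that medium stayed.
7. Qualify each lamp before routine use, because outputs differ. For crosslinkers, the starting time in seconds is 1,000 × 2.1 J/cm² divided by irradiance in mW/cm². Run a triplicate time series from one culture, with a partner under dark paper for every slide. Count 100 fields at 1,000× on coded slides, and select the briefest exposure giving abundant, well-stained bacilli.
8. Validate scanty samples and direct specimens separately. UV can reduce acid-fastness, and heavy growth may hide that loss.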